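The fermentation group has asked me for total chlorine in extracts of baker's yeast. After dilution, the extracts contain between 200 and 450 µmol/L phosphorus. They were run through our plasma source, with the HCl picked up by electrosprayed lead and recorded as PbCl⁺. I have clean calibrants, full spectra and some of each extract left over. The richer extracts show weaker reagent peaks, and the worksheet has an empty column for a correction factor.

Spectra like these arise because phosphorus leaves the plasma as phosphoric acid, which turns some of the lead reagents into PbH₂PO₄⁺. That product probably still exchanges its phosphate for chloride from HCl. The exchange is inferred, but it fits the chloride preference suggested by lead's aqueous formation constants.

I therefore cannot fill the column using the surviving reagent fraction. If the reagents dropped by about 30%, I would expect to lose only about 10% of the chlorine response, and dividing by 0.7 would leave me roughly 30% high.

I need the response of chlorine itself. I will prepare one chlorine concentration with 0, 100, 200, 350 and 500 µmol/L phosphorus, each with its own blank. Each net PbCl⁺ signal divided by the phosphorus-free value gives a response fraction, S. I will interpolate S at each extract's phosphorus level and divide its uncorrected concentration by that number.

My expectations rest on simple model solutions, and yeast contains much else. Before reporting, I will search the spectra for other new lead ions and check recovery of known chlorine additions to the leftovers.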